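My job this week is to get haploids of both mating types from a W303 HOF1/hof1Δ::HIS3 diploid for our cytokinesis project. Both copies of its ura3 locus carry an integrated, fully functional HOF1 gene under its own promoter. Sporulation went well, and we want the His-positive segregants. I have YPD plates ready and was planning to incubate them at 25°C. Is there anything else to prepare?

W303 spores need synthetic glucose medium when they have no working HOF1, because those spores die on YPD even at 25°C. Here, however, both ura3 loci carry a functional copy, so every spore inherits one regardless of what it gets at the native locus. None will lack Hof1, and my YPD plates will do.

I'll digest and dissect as usual, grow the spores at 25°C, and replica plate onto medium without histidine, expecting the marker to segregate 2:2. Then I'll test mating types and freeze His-positive isolates of each.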